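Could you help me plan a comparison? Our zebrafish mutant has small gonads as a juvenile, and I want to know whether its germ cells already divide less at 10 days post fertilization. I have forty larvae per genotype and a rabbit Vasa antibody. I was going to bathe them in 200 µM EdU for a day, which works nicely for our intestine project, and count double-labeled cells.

At this age, EdU immersion can leave multiplying germ cells blank while neighboring soma labels, so intestinal signal validates nothing about them. Stain for Vasa and phospho-histone H3 (pHH3), which needs no uptake. Amplify pHH3 with tyramide, and count nucleus-wide signal as well as mitotic figures. Roughly half of wild-type germ cells may score positive.

Compare stage-matched gonads using 100 × pHH3-positive germ cells / all germ cells as a relative index. Results vary between laboratories, so check yours against germ cell counts every two days from day 8 to 14.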